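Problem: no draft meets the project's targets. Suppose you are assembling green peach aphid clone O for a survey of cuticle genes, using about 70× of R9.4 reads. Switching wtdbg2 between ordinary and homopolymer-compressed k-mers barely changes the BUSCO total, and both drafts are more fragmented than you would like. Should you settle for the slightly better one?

Keep both for now. These runs can miss different genes and break at different locations, which summary scores hide. Compare their BUSCO identifiers, then align the contigs to see whether the poorer draft supplies absent sequence or crosses breaks. If it does, combine them with quickmerge, making the more complete draft the query. Polish the combined and best single drafts alike. Accept the merge when the improvement outlasts polishing, duplication remains low, and long reads or Hi-C confirm the added joins. In any other case, continue with the best single draft.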